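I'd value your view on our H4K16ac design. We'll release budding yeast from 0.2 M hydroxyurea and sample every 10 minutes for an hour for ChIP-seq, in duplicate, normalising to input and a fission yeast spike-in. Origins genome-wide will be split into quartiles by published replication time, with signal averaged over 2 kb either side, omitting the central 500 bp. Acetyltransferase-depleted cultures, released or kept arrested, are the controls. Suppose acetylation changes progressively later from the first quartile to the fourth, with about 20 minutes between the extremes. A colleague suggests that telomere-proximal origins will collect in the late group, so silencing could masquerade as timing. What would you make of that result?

My first question is how much of the late group could actually be silenced. Telomere-proximal origins do tend to fire late, and Sir2 removes H4K16 acetylation, so the suggestion is reasonable. However, strong silencing usually extends only a few kilobases from the 32 chromosome ends, plus the silent mating loci and rDNA. Among several hundred origins, I would roughly estimate a few dozen at most to be affected, a minority even of the last quartile. They could lower that quartile's signal or shift its curve somewhat, but to produce the whole pattern they would also have to order the first three quartiles, which are overwhelmingly internal origins. I find that very unlikely.

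Next I consider what the published replication times assume. They generally describe an unperturbed S phase, whereas these cells are recovering from hydroxyurea. Early origins fire during the arrest and their forks typically travel several kilobases, so much of the first quartile's window will already be replicated at release, while the checkpoint holds late origins back. The ranking needs only the firing order to be preserved, and it largely is. The interval is less transferable, because it includes checkpoint recovery, and sampling every 10 minutes resolves it only coarsely. Input normalisation handles the differences in copy number, and input coverage also lets me see when each group actually replicates.

I would therefore read the result as H4K16 acetylation changes following replication order, with roughly 20 minutes between the extremes under these release conditions. The depleted cultures will help show how much of the change depends on the acetyltransferase. To answer your colleague, I would replot the existing data without origins within about 20 to 30 kb of a telomere or beside the other silent loci, comparing each curve's time to half its change. I expect the progression to remain essentially intact.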